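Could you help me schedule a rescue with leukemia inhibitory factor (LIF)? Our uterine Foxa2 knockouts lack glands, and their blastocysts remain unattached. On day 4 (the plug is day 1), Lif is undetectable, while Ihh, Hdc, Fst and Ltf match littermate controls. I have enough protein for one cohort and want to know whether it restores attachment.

A quick count of blue bands in treated females alone could credit LIF with attachment that would have happened anyway, so reserve some mutants for vehicle. That costs no protein.

Use the standard day 4 schedule. Later dosing matters when gland loss comes with a blunted progesterone response, which can leave the uterus unprepared on day 4. The sign is low Ihh, Hdc and Fst with high Ltf. All four match controls in your mice, so priming appears to be on time and you have no reason to postpone.

Mate the females to fertile males and assign plugged mutants randomly to LIF or vehicle. Inject your usual validated dose intraperitoneally on day 4, when the natural pulse would occur. On day 5, give intravenous blue dye and collect both groups together with littermate controls. Count the bands and confirm attachment by COX2 staining around embryos. Flush any uterus without bands, since a female carrying no blastocysts tells you nothing about rescue. Attachment with LIF but not vehicle would answer your question.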